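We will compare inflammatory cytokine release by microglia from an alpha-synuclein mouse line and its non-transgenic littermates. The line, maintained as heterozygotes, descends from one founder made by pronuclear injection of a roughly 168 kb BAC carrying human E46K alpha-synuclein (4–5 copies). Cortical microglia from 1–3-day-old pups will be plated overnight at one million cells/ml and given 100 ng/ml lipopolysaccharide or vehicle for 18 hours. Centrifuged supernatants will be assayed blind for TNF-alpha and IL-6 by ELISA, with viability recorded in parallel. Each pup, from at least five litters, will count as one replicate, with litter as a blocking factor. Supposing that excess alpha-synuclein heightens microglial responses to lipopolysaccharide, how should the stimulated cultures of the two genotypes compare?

I start by asking what separates a transgenic pup from its littermate besides extra alpha-synuclein. Maternal environment, lipopolysaccharide batch and assay calibration are shared, so their effects should largely cancel within litters. The insertion site does not cancel, because every carrier inherits it from the same founder.

Could that site determine the result? It would have to disturb a gene that appreciably controls the lipopolysaccharide response, and do so with one normal chromosome still present. Random insertions can disrupt genes or delete neighbouring DNA, but Tnf, Il6 and their major regulators make a small target, and losing one copy of most genes has little effect. A direct hit on a cytokine gene would also tend to lower that cytokine alone. To cancel or mimic a rise in both, the insertion would need a fairly strong effect on shared signalling. Nothing here points to that, so I consider it unlikely, although a second founder line or alpha-synuclein knockdown would strengthen a later causal claim.

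I also wonder whether equal plating leaves equal numbers of secreting cells. If transgenic microglia survived lipopolysaccharide less well, their supernatants would understate release per cell. Hiding a 50% increase, for example, would require roughly a third fewer working cells over the incubation. That seems unlikely in 18 hours at this ordinary dose, and the parallel viability readings should expose a loss of that size.

On the stated supposition, I expect stimulated transgenic cultures to release more TNF-alpha and IL-6 than stimulated littermate cultures, with vehicle values low in both. The rise over vehicle should therefore be larger in transgenics, appearing as a genotype-by-treatment interaction with litter as a block. Its size cannot be predicted and may differ between the cytokines. The design suits this comparison, and I would describe the result as the effect of E46K alpha-synuclein overexpression in this line.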